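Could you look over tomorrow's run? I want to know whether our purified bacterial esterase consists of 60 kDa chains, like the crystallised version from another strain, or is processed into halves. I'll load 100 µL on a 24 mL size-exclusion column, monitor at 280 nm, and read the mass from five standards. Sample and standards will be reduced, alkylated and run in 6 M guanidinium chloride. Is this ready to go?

Overloading is the usual worry, but your injection is under half a percent of the column volume.

You are also identifying something by its position alone, which fails when different species can arrive together. With folded proteins, shape and dissociation during the run can offset extra subunits, so that a hexamer passes for the tetramer in a crystal structure. One strain-specific cysteine can be enough to change the assembly.

All of that requires folded or linked chains. Reduction and alkylation remove your disulfides, and the guanidine separates the subunits and unfolds them into coils, just as it does the standards. Elution then follows chain length, and a twofold difference is easy to see.

Run it as written. Plot the logarithm of each standard's chain mass against elution volume, and read your esterase's chain mass from the curve.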